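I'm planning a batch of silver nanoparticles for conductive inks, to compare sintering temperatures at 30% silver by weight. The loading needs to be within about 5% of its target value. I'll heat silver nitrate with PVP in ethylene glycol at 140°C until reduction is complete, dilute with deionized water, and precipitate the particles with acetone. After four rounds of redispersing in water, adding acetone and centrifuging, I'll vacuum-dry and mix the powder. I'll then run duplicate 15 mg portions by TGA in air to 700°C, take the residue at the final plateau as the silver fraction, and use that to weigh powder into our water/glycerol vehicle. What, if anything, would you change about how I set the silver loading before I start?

The target is 30% silver with a tolerance of about 5% of that value, so the ink must fall between 28.5% and 31.5%. The powder will be silver with some bound PVP and a little solvent, and weighing it out according to its TGA residue is the natural way to correct for those.

If a carefully made ink still missed that window, the likeliest explanation would be that the residue contained something besides silver. Oxide is the first candidate because the run is in air, but silver oxides decompose well below 700°C. PVP char would inflate the result under nitrogen, whereas in air it should burn away, and a flat final plateau would indicate that it had. Silver itself should not evaporate appreciably at that temperature.

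Ash needs a source, and this recipe has no sodium, halide or other metal salt added. Four washes should remove nearly all the glycol, nitrate and free polymer. Unreduced silver nitrate would be counted as metal, but it is very soluble and little should survive both the reduction and the washing.

The other way to miss is for the tested portions to differ from the powder that goes into the ink. Drying can leave polymer-rich patches, but the powder is mixed, and duplicate 15 mg portions should expose serious unevenness. PVP also takes up water. However, if the powder were 10% PVP and that polymer gained a fifth of its weight after the TGA, the loading would only slip to about 29.4%. Well-washed powder probably carries less polymer than that, so moisture is unlikely to use up the tolerance.

That leaves the arithmetic. The powder mass is 0.30 times the total ink mass divided by the residue fraction, with that fraction based on the powder as weighed. A 95% residue would call for 3.16 g of powder and 6.84 g of vehicle to make 10 g of ink.

I would change nothing, and would use the mean of the duplicates to set the loading as planned. I am confident that this will put the silver content within the required range.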